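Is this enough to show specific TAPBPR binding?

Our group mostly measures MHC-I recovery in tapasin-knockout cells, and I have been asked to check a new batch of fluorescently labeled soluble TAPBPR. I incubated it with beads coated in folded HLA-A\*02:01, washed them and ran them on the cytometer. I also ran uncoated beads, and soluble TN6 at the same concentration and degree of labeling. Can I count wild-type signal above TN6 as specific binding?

Yes, that is the right reading. The exception for TN6 concerns cells overexpressing it with its own membrane anchor and tail. It can then restore surface HLA-A\*02:01, probably because it still chaperones newly made MHC-I. Your beads carry folded molecules and make no new ones, so TN6 is a sound negative control.

For each protein, subtract the median fluorescence of uncoated beads from that of coated beads. Then subtract the corrected TN6 value from the corrected wild-type value. A reproducible positive difference supports binding through the normal interface.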